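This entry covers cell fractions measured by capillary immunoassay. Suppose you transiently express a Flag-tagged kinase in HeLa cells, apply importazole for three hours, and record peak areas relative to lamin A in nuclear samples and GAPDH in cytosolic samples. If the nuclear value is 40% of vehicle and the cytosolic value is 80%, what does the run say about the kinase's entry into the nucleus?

The customary reading requires a cytosolic gain to match the nuclear loss, and would reject this run. However, importazole can lower both signals in these cells while import is impaired, whichever instrument measures them.

1. Process a non-nuclear Flag construct alongside the kinase, because it reveals nuclear background and any general decline.
2. Assay both constructs in unfractionated lysate against total protein. Labs get different results for totals, and two constructs need not respond alike.
3. Make sure the nuclear peak stands well above background, since the next calculation is otherwise unreliable.
4. Divide nuclear retention by cytosolic retention, here 0.40/0.80 = 0.5. This removes a uniform decline, though not one confined to a compartment. Quoting the 60% nuclear loss alone could overstate the defect.
5. If the two totals diverge, normalize the kinase to its own total and verify by imaging, because the control is then a poor guide.
6. If they fall together, the quotient stays below one in three independent experiments, and the control has no matching nuclear loss, record the kinase's import as impaired.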